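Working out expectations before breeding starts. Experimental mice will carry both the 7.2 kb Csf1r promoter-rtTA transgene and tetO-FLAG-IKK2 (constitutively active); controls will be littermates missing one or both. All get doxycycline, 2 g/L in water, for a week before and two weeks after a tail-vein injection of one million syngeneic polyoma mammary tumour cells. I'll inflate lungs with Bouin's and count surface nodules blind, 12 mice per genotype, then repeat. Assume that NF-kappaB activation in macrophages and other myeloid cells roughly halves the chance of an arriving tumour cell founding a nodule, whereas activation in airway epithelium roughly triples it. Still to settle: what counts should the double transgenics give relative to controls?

The count will reflect the net effect of every cell type that switches on IKK2, so I first need to consider airway expression. If the epithelium were fully activated too, and the effects multiplied, I would get 0.5 × 3, or 1.5 times control. Cancelling the myeloid effect would take about half of the full epithelial response, assuming a linear relationship. But the 7.2 kb Csf1r promoter is a well-characterised myeloid driver, active in macrophages, monocytes, granulocytes and some dendritic cells, with no substantial activity expected in airway epithelium. An unusual insertion site is possible but unlikely, and FLAG staining of induced lung would reveal it. Granulocyte expression is already covered by my assumption.

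I also wonder what else makes a pale bump on a Bouin's-fixed lung. Inflammatory aggregates could inflate the transgenic counts, but they would have to number around half the control tumour count to hide the effect. They are usually smaller and flatter than two-week tumour nodules, so that seems unlikely, and a few sections would distinguish them.

If myeloid activation did nothing, I would expect equal counts, since both groups receive doxycycline and the same cells. Any leak from the tetO transgene alone should be small, and would show up as a difference among the control genotypes.

I therefore expect the double transgenics to give about half as many nodules as controls, for example 30 against 60, in both cohorts. I would attribute that to myeloid NF-kappaB activation, without claiming that it is exclusive to macrophages.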